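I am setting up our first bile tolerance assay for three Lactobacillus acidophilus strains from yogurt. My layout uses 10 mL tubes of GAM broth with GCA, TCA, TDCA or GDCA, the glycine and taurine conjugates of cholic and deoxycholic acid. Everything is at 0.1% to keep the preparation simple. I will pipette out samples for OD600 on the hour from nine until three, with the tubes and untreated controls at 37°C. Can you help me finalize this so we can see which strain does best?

The tubes that stand out are those combining GAM with 0.1% GDCA. They may pipette easily at nine and be solid before three, and no blank correction will recover the lost points. Use 0.05% GDCA for all three strains so that you can finish the series. GCA and TCA need no change, and neither does TDCA, although it too is built on deoxycholate.

This advice rests on little evidence. Do a full-length practice run, with and without inoculum, and test the flow hourly. Drop the concentration further and repeat if anything turns viscous.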